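A neuroscientist comparing recorded and simulated grid cells would assume that one rule for choosing time points is fair to both. Yet keeping the busiest moments favours the recordings' doughnut-shaped activity pattern, while random sampling favours simulations without oscillations.

Likewise, a shortened receptor that needs a helper peptide to support cell fusion looks feeble on the intact receptor's schedule, probably because it engages slowly. In both cases, identical treatment suits one contender and handicaps the other.

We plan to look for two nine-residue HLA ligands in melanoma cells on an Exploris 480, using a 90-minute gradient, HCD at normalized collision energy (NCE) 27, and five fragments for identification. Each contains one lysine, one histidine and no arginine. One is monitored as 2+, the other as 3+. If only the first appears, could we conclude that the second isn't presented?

These unlike ions also share one setting, and whichever is further from its optimum will be underrated. Energy acts here as the selection rule or schedule did, so a ligand that is present could be missed.

That conclusion would be unsafe. When charge exceeds the count of Arg, Lys and His, as in our 3+ ion, the optimum can lie in the mid-teens, some ten units below the 2+ form's. A spare proton probably eases cleavage. Needing five fragments doesn't raise that estimate, since several can already be abundant there.

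1. Infuse both synthetic peptides and sweep NCE 4 to 42 in steps of 2.
2. For each precursor, maximize the fifth strongest fragment, counting only those at least three residues long.
3. Run the samples at those energies before interpreting any absence.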